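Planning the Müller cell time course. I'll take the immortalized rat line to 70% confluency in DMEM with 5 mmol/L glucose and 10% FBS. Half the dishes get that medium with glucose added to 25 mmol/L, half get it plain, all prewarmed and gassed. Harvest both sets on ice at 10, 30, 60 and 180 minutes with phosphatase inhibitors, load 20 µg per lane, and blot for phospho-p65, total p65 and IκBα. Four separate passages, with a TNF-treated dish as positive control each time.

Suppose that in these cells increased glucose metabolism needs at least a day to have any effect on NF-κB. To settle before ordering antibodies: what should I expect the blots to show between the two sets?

NF-κB activation on this timescale runs through IKK: p65 is phosphorylated within minutes, and IκBα is degraded, then resynthesized over an hour or two. If glucose metabolism needs a day to affect this pathway, it cannot contribute by 180 minutes.

Could the added sugar act osmotically instead? It adds 20 mOsm/L to medium of roughly 320, about 6%. Hypertonic activation of NF-κB generally takes something like 100 mOsm/L extra or more, and cells readily correct their volume after a step this small, so I don't expect that to separate the sets. Fresh serum and handling may cause a brief rise in phospho-p65, but both sets get the same medium change.

I expect the 5 and 25 mmol/L lanes to match at all four times, within the scatter between passages, with the same phospho-p65 to total p65 ratio, the same IκBα and steady total p65. TNF, harvested early, should raise phospho-p65 and deplete IκBα. Seeing a glucose effect would take harvests at 24 hours and beyond.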